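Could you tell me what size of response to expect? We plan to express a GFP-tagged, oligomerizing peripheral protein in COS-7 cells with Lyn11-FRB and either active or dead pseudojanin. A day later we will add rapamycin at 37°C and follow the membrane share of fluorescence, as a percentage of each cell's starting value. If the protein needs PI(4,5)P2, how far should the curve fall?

Both of your references, the starting value and the dead enzyme, come from cells that have already been modified. A reference with activity of its own can swallow the effect being sought. In some leukaemia lines, for instance, a kinase inhibitor's supposedly inactive analogue inexplicably kills more cells than the inhibitor, so subtracting it would erase real killing.

Your references both contain Lyn11-FRB, which can lower membrane localization before any rapamycin arrives. The evidence is limited to one protein, with no known mechanism or typical size, so I can't promise a number. To illustrate, define L = 100 × M/(M + C) from mean membrane and cytosolic intensities, and suppose free GFP scores 15. Complete release from a baseline of 36 leaves about 40%. From a baseline of 20 it leaves 75%, which you might mistake for near independence.

So measure unnormalized L with and without the anchor, at matched expression, and in separate free GFP wells. Complete release should leave roughly 100 × L(GFP)/L(baseline), or less if the protein collects in bright internal structures. Check any shallow response in anchor-free cells expressing constitutively active or inactive 5-phosphatase IV for roughly 14 hours.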